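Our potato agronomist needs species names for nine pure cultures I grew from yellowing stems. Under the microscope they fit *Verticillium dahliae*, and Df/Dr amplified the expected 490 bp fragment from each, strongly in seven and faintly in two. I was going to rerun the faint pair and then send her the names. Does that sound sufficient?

All nine are still presumptive, including the strong positives. *Gibellulopsis nigrescens* lives on potato, resembles *V. dahliae* and can yield the same fragment, as can some other *Verticillium* species. A rerun cannot separate them.

Sequence each culture's ITS using ITS1/ITS4, and place the reads in a tree with authenticated *Verticillium* and *G. nigrescens* references. Believe a clean sequence over the gel. Send the name *V. dahliae* only for cultures that group with it and are negative in a properly controlled A1f/A1r test, since ITS alone cannot exclude *V. longisporum*.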